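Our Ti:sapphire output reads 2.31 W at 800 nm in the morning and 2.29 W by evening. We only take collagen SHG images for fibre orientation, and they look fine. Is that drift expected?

Yes, that is normal. A fall of 0.02 W is less than 1%, which is ordinary for a Ti:sapphire as the laser and room change temperature, and small enough that the meter itself could account for some of it. SHG scales with power squared, so your signal would change by under 2%. Fibre orientation comes from the pattern in the image and won't be affected.

There is nothing to adjust. Just give the laser its usual 30 to 60 minutes to warm up, and note the output weekly at the same wavelength. I would only call for service if it declined steadily by around 10% or began dropping out of mode lock.

For orientation work, polarisation matters much more than this drift. Linearly polarised light favours fibres lying along its axis, so use circular polarisation at the sample, or keep the polarisation and sample orientation consistent between sessions.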